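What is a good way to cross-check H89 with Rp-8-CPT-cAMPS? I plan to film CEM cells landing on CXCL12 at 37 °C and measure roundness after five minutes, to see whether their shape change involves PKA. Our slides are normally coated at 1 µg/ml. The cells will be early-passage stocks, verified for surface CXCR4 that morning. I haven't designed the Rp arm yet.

Best answer: People will warn you about receptor loss in culture, but your CXCR4 check covers that. Think instead about using a drug that shares its binding site with an internal signal. Occupancy depends on their relative amounts, so driving the signal harder can restore activity with the drug still present.

For Rp compounds that signal is cAMP, and CXCL12 gives CEM cells a brief, partly calcium-dependent pulse of it, Gi coupling notwithstanding. On your usual slides the pulse probably overcomes the antagonist. Cells would deform anyway, making a real PKA effect of the ATP competitor H89 look like an artefact.

Build the arm around a chemokine dilution series, since an antagonist that fails at full stimulation can succeed at about a third of it. Pretreat at 200 µM for 30 minutes throughout, and include both 1 and 0.3 µg/ml coats. Pick a low dose that still clearly deforms vehicle controls. Include chemokine-free slides for every treatment, and compare the changes from those baselines. Rounding confined to resting cells is your cue to reduce CXCL12 before calling H89 nonspecific.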